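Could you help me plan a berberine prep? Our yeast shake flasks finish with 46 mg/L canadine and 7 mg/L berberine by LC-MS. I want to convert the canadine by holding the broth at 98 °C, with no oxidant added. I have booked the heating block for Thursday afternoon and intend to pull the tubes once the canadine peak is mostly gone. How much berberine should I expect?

Book the block for two days, plan on about 36 hours of heating, and stop only when berberine levels off. Canadine disappears at the first step of a four-electron oxidation, and the material probably lingers in partly oxidized forms. An afternoon can remove most of your canadine while delivering only about a quarter of the attainable berberine.

Heat replicate capped tubes with equal air headspace, and assay both compounds at 0, 4, 12, 24, 36 and 48 hours. Extend your standards to the theoretical maximum, which is 46 × 0.99 + 7, or about 53 mg/L. You are finished when samples many hours apart show no rise beyond replicate error. Until then, regard missing material as potential product.

Your net yield is (berberine in mg/L − 7)/45.5, which excludes what was there before heating. Anything from about a third to 80% is plausible, corresponding to roughly 22–43 mg/L total berberine. The reason broths differ is untested, and 36 hours is not a proven optimum, so let your own curve decide.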